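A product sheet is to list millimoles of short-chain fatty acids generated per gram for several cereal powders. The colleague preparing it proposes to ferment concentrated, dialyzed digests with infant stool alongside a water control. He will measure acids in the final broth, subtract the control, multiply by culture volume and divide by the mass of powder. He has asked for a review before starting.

Subtracting the control at the end is customary, but it leaves any starting difference inside the yield. Such cultures often differ in acids from the first sample, and my bet is that the digests bring some along through dialysis. Dividing by grams does not remove that error. Have him sample every vessel right after inoculation. As a first try, I would calculate [(food final − food initial) − (control final − control initial)] in mM, multiplied by liters and divided by grams. List that as net yield with its baseline, and print no yield without one.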